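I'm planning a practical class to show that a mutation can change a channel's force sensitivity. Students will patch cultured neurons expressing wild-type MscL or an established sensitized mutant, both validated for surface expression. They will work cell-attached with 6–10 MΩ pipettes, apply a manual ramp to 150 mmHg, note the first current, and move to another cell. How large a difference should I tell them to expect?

One would normally ask whether the mutant reaches the membrane, but your validation covers that. Consider instead that every number will come from an object being stretched for the first time. Where a reinforcing layer resists initially and relaxes only after several loads, early measurements can largely reflect the reinforcement. Sensitive and insensitive components then appear to need the same effort.

In a neuron, that layer is probably the cytoskeleton. Expect many students to see small flickers near the top of the ramp with either construct, and little difference between their averages. The mutant may seem to need nearly twice the suction that would open it later, so the class could go home believing that the mutation does nothing.

Those flickers are partial responses. The contrast you want belongs to the full responses that often take over as suction is repeated. These are larger and less noisy, and they shut sharply when suction ends. A strongly sensitized mutant may then open at a little over half the wild-type pressure, although I wouldn't promise that size for every mutant.

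Have students stay on each patch for about ten ramps, pulling on through the flickers and waiting for the current to recover. Let them swap traces with the construct and pressure concealed, classify them by shape, and reject any that fail to return to baseline. Warn them that some patches may never convert, and should be tallied separately. They should then average each class of response within each cell, and use only the full thresholds to measure the mutation's effect.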